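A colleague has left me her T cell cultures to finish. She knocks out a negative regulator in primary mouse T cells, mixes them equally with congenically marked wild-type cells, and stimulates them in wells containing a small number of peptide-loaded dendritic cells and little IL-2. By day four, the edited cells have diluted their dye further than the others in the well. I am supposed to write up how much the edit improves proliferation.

These cells share scarce cytokine and dendritic cells, so the gap could mostly reflect deprived wild-type cells, even after control correction. I'll plate edited:reference and control-edited:reference wells side by side, keeping the reference batch, markers, ratio, density and stimulation constant. From each population's highly divided fraction, I'll calculate edited minus control-edited, then the reference's difference between mixes, with intervals across independent preparations. Only the first measures improvement in the edited cells. I'm extrapolating from limited B cell evidence, so the second will tell me whether the neighbors actually suffer here.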